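A cuvette of refolded enzyme can show little activity for ten minutes and then pick up speed. Its subunits work only once assembled, and a folding helper, or chaperone, delays assembly by repeatedly binding them. The initial rate, which suits native enzyme, therefore understates recovery. In general, a measurement taken during a lag mistakes lateness for inability.

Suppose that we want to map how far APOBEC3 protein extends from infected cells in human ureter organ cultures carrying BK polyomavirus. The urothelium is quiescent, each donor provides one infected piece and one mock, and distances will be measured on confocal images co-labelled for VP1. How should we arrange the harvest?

Each piece gives a single look at a response that takes time to develop, so its lag could pass for absence. The mechanisms differ, but the parts correspond.

| Refolding assay | Ureter culture |
|---|---|
| Subunits present | Viral proteins present |
| Wait for assembly | Wait for the tissue's response |
| Yield too low | Map nearly empty |

A cuvette can be watched for longer, whereas fixation is final, so the date must come from knowledge of this tissue. APOBEC3 appears with late cell damage, mostly in virus-negative neighbours of cells being extruded. Even on day 14, it can be almost undetectable amid widespread large T antigen and VP1.

Fix both pieces at about day 21. Search several levels for VP1-positive cells leaving intact epithelium, and measure outwards from those sites, scoring infected, adjacent and distant cells separately against the mock.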